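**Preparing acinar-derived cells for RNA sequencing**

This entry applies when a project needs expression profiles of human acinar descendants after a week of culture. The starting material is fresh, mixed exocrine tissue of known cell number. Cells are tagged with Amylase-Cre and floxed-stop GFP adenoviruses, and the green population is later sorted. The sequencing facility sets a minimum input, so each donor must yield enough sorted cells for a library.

The tag relies on the amylase promoter, which warm culture itself switches off. Standard infection at 37°C therefore reduces the sort yield from the outset.

1. Start on isolation day, washing clusters twice with PBS and placing them in cold, serum-free Advanced RPMI with antibiotics. Any warm delay costs promoter activity.
2. Dose each adenovirus at a multiplicity of 100, because cells need both.
3. **Refrigerate at 4°C overnight.** This step matters most, since it keeps cells acinar throughout a long, effective exposure.
4. Wash off unbound vector and culture at 37°C with 5% fetal bovine serum, renewing the medium every two days. Cre and GFP production require warmth.
5. Count green cells after about five warm days, before committing to the sort. Budget for no more than roughly 30%, less sorting losses. That figure has little replication, so pilot your own culture format.
6. Set gates using a reporter-only sample to exclude leaky expression. Never call the negative fraction non-acinar, because most acinar descendants remain untagged.
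7. Give all compared samples equal time in the cold, which can itself alter transcripts.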